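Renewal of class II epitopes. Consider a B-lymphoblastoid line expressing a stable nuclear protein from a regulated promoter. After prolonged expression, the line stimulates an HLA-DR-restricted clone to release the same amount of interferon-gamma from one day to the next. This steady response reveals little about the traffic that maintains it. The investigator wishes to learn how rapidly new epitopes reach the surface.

Strip the presenting cells for 20 minutes on ice in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1. This can eliminate class II as well as class I recognition without killing them. Neutralise, wash, reculture and fix samples at intervals. Recovery is the stripped response divided by the unstripped response, after subtracting antigen-negative background from each. Switching the promoter on instead can add days of protein accumulation to the apparent renewal time. Because few epitopes have been examined, confirm survival and near-zero starting recognition for each.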